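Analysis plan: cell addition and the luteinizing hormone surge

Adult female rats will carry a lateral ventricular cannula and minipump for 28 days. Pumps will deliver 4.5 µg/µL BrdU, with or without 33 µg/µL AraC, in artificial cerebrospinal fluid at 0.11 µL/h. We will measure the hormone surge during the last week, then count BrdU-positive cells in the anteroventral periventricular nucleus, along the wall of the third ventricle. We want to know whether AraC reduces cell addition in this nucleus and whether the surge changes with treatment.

The delivery route suits this target. Ventricular infusion becomes a problem when the cells of interest lie in a lateral region such as the medial amygdala, where it appears neither to label nor to suppress them. Such a target would need systemic BrdU and a separate test of the inhibitor. Our nucleus borders the ventricle, where both drugs act, so we will keep them in one pump and compare the groups directly.

1. We will confirm cannula placement and pump delivery in every rat, settling any exclusions before the group codes are opened. Nominal daily delivery is about 12 µg of BrdU and, in treated rats, 87 µg of AraC.

2. A blinded observer will count labeled cells in anatomically matched sections, using the same boundaries and sampling rules throughout. Each rat will contribute one value.

3. We will calculate knockdown as 1 − (mean count with AraC ÷ mean count with BrdU alone). We will report both means and a 95% confidence interval for knockdown, obtained by resampling rats within each group.

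4. We will read a clear reduction as suppression of cell addition in the nucleus. Some labeled cells should remain, because suppression is usually partial. If there is no reduction, we will review drug preparation, dose and delivery, and draw no conclusion about what the new cells do.

5. We will compare the area under the hormone curve between groups and report the difference with its confidence interval. Body weights will be reported alongside it, since poor health can also affect the surge.

If both the counts and the surge fall, we will conclude that AraC reduced cell addition and blunted the surge. We will not assign the hormonal change to this nucleus alone, because the infusion affects several periventricular regions together.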